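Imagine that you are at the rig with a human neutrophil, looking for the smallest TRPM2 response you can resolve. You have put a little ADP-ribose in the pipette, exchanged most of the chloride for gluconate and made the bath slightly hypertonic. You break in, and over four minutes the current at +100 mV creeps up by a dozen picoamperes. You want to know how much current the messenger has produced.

You can't tell yet, because breaking in started something else. Dialysis wakes up the so-called swelling-activated anion current, and the cell doesn't have to swell. You removed the chloride, yes, but gluconate gets through about one sixth as readily. To your amplifier, an anion coming in looks just like a cation going out.

Perforated patch would keep that current quiet, but ADP-ribose won't cross amphotericin pores. So you need a blocker. Write this down: 100 micromolar NPPB, in the bath, the entire time. Blockers have side effects, so first test it on a clearly identifiable TRPM2 response.

Then attend to your solutions. Hold pipette ionic strength near 150 millimolar, and never trade the salt for sugar. If you use 100 micromolar free zinc against proton current, check that TRPM2 tolerates it, and remember that gluconate binds both zinc and calcium.

Finally, challenge your recipe. Bring chloride back into the bath, with free divalents unchanged and junction potentials corrected. If the outward current jumps, you are still recording anions.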